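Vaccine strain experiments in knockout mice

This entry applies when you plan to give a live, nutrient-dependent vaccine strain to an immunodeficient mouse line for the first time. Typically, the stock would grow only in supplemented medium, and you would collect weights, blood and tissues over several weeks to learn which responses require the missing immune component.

An auxotroph that cannot grow in unsupplemented medium can still multiply in an immunodeficient animal without reverting. For example, 10^6 intraperitoneal tachyzoites of the Toxoplasma strain OMP kill C57BL/6-background Rag1−/− mice within two to three weeks.

1. Before committing the cohort, give the planned dose by the planned route to about four mice of the intended genotype and four wild-type controls. Neither culture nor a related strain's record tells you how this pairing behaves.
2. Set humane endpoints and observe beyond day 21, because a short watch can miss late deaths.
3. Count organisms in any mouse that sickens, using peritoneal washes for intraperitoneal Toxoplasma. Add a day 12 group if your interpretation requires non-replication, which survival cannot show.
4. Wash the recovered organisms to remove carried-over nutrient, then reculture with and without the supplement. This detects reversion or wild-type contamination.
5. Replace the stock if they grow unsupplemented. If they remain auxotrophic but mice sicken or counts rise, change the strain or dose and repeat the pilot. Otherwise, start the cohort.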